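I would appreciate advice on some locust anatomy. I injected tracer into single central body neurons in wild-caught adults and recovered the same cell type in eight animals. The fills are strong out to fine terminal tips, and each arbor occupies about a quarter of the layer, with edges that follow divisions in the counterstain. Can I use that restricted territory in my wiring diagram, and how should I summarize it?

Yes, use the territory you see. Repeated short arbors need extra checking when they all come from one genetic driver line, because the driver may have altered their growth. That would call for examining known types in the line and confirming the shape elsewhere. Your wild-caught animals carry no driver, and the tracer entered cells that had already grown. Divide each arbor's width by the layer's width, report the mean, spread and number of animals, and draw the neuron within the boundaries shown by your counterstain.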